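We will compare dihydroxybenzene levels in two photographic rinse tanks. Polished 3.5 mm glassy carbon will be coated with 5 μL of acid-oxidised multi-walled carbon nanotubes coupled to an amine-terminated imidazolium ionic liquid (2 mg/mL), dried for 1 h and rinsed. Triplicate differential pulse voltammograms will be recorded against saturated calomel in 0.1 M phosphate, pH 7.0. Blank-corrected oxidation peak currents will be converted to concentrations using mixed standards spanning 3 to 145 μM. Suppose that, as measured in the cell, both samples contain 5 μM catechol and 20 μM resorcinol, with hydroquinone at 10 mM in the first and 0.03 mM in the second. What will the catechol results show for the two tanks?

The obvious reading is that both tanks will return about 5 μM catechol. That concentration lies within the calibration, and the nanotube coating should resolve the three isomers, with hydroquinone oxidising first, catechol roughly 0.1 V later and resorcinol roughly 0.4 V after that.

However, this resolution depends on neighbouring peaks being of comparable size. A differential pulse peak is itself roughly 50 to 100 mV wide at half height, so some hydroquinone current remains at the catechol potential. In the second tank, hydroquinone is at 30 μM, a sixfold excess that lies within the range of the mixed standards, and catechol should remain measurable. In the first, the excess is 2,000-fold, and hydroquinone is nearly 70 times the highest standard. Assuming similar sensitivities, a tail of just 1% of its peak would equal about 100 μM catechol, twenty times the signal we want. Such a large current will also tend to broaden and shift the peak through resistive voltage drop, worsening the overlap.

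Blank correction cannot remove this contribution because the blank contains no hydroquinone, and triplicates will simply reproduce it. Dilution will not help either. A hundredfold dilution brings hydroquinone into range, but leaves the ratio unchanged and lowers catechol to 0.05 μM, far below the lowest standard.

We will therefore inspect each voltammogram for a distinct catechol peak before converting any current. For the first tank, we will measure hydroquinone in a diluted portion and determine catechol after separation by HPLC, checking recovery with a spike.

The expectation of matching results fails. The second tank should read about 5 μM, while catechol in the first will be buried under hydroquinone, appearing either undetectable or falsely very high, depending on how the baseline is drawn. We will report it as not quantifiable by this voltammetric method.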